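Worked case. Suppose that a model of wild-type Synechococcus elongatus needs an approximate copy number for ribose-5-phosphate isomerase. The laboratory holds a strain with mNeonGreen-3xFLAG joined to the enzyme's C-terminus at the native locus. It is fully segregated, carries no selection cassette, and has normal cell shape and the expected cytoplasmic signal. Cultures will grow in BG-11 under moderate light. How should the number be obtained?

A resistance marker can disturb expression of the neighbouring gene, but this strain has none.

The remaining difficulty is that the convenient object to count is a modified version of the object of interest. Abundance reflects a balance of synthesis and removal, and an appended domain may disturb either. Because any resulting change is real, better detection does nothing to correct it.

Counting fluorescent isomerase would thus establish what the engineered strain contains. Which way this departs from the wild type is a matter of experience: in S. elongatus, proteins bearing this tag tend to fall to about half their usual level, Calvin cycle enzymes included. Faster degradation is suspected but unproven. An uncorrected count would probably give the model too little isomerase capacity.

Begin by measuring fusion copies per cell, subtracting autofluorescence, calibrating against a fluorophore standard and allowing for maturation. Check by western blot that free fluorophore is not contributing. Then divide by r, the tagged-to-wild-type abundance ratio, using 0.5 when no measurement exists. A count of 3,000 would become an estimate of 6,000.

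This default comes from a handful of proteins, so test the model over a generous range, including the uncorrected value. If its predictions change materially, determine r by mass spectrometry of about four matched whole-cell lysates per strain, comparing shared native peptides after normalization to the bulk proteome.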